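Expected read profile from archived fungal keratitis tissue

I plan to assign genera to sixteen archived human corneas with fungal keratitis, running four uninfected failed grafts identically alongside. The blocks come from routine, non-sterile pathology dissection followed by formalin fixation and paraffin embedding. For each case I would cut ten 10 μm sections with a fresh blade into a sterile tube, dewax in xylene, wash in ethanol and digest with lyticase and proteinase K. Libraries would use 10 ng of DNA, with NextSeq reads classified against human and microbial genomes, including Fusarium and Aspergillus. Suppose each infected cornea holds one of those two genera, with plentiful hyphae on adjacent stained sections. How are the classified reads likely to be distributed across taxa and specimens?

Human reads should dominate all twenty specimens, probably making up 90% or more of those classified. Within the microbial remainder, most infected corneas should show a clear excess of either Fusarium or Aspergillus, on top of a mixed background that also appears in the four failed grafts. You should be able to assign a genus in most cases.

The human majority follows from genome size. A diploid human nucleus holds about 6,400 Mb of DNA, while these fungi have roughly 30 to 60 Mb per nucleus. Even one fungal nucleus for every human nucleus would give only about 0.5 to 1% fungal DNA, and inflamed corneas are rich in neutrophils. As a rough estimate, expect the infecting genus to supply between 0.01% and a few percent of reads, varying with hyphal load, wall digestion and block condition. In ten million reads, even the low end is about a thousand.

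The background will include skin, water and reagent organisms such as Cutibacterium, Staphylococcus, Pseudomonas and Malassezia. A fresh blade and sterile tube cannot remove what entered during dissection and embedding, so could environmental Aspergillus or Fusarium produce a false assignment? Stray spores would have to rival the DNA in 100 μm of tissue containing plentiful hyphae, which is unlikely. The grafts share that handling and will show the approximate background level. Expect them to have zero or low counts of both genera, with similar traces of the non-infecting genus in the cases.

Within each case, some reads will also fall on close relatives or stop at family level, because formalin leaves short, damaged fragments. An old or heavily fixed block may yield too little to call.

Compare each genus as reads per million against the grafts, and assign the one that stands well above them, with reads spread across its genome.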